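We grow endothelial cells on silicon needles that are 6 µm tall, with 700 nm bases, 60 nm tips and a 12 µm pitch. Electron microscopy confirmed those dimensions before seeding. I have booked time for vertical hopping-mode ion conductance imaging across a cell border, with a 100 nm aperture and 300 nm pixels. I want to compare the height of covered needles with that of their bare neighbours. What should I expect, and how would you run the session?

Expect the covered needles to be much easier to see. The bare ones may not appear at all, so a vertical comparison could be wrong by the full 6 µm.

Each hop ends when a surface reduces the current to the setpoint. Draped membrane probably offers a broad enough target, whereas a bare wall almost parallel to the pipette lets it carry on to the chip. Correcting for tip broadening cannot recover a needle that never registered.

Begin with the geometry. Your walls are arctan[(700 − 60)/(2 × 6000)] ≈ 3° from vertical, and the apex is smaller than the aperture and a fifth of a pixel. That combination predicts nearly flat bare regions. Extra pixels would help only with finding the apex.

Next, set both the pipette and its hopping axis to about 33° above the chip. This is the change that matters most, because it turns the opening toward the walls. If clearance allows, locate the cell border with a water-immersion objective.

Give each hop more than 6 µm/sin 33°, which is about 11 µm, and confirm that your actuator has the travel. Shadows will extend 6 µm/tan 33°, about 9 µm, so rotate the chip and rescan for the far sides.

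Before measuring the step-like raw profiles, correct their slope and rotate the coordinates. With w directed back along the pipette and u perpendicular and upward, height equals w sin 33° + u cos 33°. Treat short bumps on cells cautiously, since they could be broken needles or membrane around intact needles with undetected tips.

Finally, validate the measurement, because the supporting evidence is sparse and the pipette might touch needles sideways. Run your aperture, setpoint and pixel size on a spare known array, then check spacing, shape and damage by electron microscopy. Measure grid noise at 33° before interpreting small height differences.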